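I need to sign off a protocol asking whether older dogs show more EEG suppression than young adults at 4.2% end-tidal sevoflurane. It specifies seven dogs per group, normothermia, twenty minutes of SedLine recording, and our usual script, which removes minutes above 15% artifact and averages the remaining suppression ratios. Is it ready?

The script assumes that being rejected has nothing to do with the outcome. Yet the outcome is how often a signal vanishes, and a machine may read near silence as a bad recording. Whenever that happens, the most affected subjects lose their most telling data.

This dose is about 2 MAC, where substantial suppression is plausible. If older dogs are more suppressed, their averages could be pulled down furthest, and we might wrongly conclude that age makes no difference.

I'll ask for an amendment. SedLine sometimes scores heavy suppression as artifact in dogs that are lying still, though so inconsistently that a low score can't exclude it. We should read the raw trace, suppression ratio and muscle activity for every dog, and keep flagged minutes that are nearly flat with quiet muscles and acceptable impedance. We'll report minutes lost per group and test the age effect with and without exclusions.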